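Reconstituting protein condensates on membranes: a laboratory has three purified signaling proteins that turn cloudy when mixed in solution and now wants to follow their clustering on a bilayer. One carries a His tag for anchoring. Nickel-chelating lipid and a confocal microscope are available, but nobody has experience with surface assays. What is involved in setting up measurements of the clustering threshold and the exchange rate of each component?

Make supported bilayers by fusing small vesicles (DOPC, 2 to 4% nickel lipid, 0.1% fluorescent lipid) onto glass cleaned with Hellmanex and NaOH. Keep them wet, confirm fluidity by photobleaching and block with BSA. Bind the His-tagged protein at 10 to 100 nM, then wash. Avoid EDTA, and use His10 if His6 detaches.

With about 5% of each protein labeled, titrate the partners in twofold steps from 10 nM, staying below concentrations that cloud the solution. The threshold is where intensity variance rises sharply. Repeat at several anchor densities and with each partner omitted.

For exchange, bleach each component in whole, similarly sized clusters of matched age, and fit recovery half-time and mobile fraction, correcting against unbleached clusters. The anchored protein's recovery also reflects lateral diffusion.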